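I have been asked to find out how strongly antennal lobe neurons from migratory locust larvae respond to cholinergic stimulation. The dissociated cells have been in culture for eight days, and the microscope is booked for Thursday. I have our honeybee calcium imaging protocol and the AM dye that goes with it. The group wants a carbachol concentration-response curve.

These traces arise when dye in the cytosol binds calcium. Cultured locust neurons quickly compartmentalize and expel several common AM dyes, so our bee recipe could leave me underestimating every response. I will start with Cal-520 AM, which loads these cells well, at 8 µM in HEPES-buffered L15 for 90 minutes at 30 °C. Before trusting any curve, I need to see strong brightening with 5 µM calcimycin, an ionophore that bypasses receptors. The dye failures are one laboratory's qualitative observations, so I will give our bee dye that test too.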